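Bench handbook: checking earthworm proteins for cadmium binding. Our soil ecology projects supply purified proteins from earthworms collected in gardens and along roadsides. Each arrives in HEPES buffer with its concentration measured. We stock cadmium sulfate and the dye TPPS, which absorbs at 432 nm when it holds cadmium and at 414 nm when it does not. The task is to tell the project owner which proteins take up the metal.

Most people would mix protein with Cd–TPPS in buffer and watch 414 nm. However, proteins can catch the released dye and shift its band toward 432 nm, making a real binder look inactive. SDS suppresses this.

1. Combine 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. Once the 432 nm band forms, add SDS to 0.1% so that released dye stays visible.
2. Scan cadmium-free dye with and without protein, each with and without SDS. This recipe has had little testing, so settle on the lowest SDS level that holds 414 nm at your highest protein load.
3. Scan reagent containing 0.05 mg/mL protein from 400 to 450 nm. Against a protein-free blank, binding raises 414 nm and lowers 432 nm.
4. Run 0.1 mg/mL lysozyme as a nonbinder. Also confirm that EDTA gives a 414 nm peak with your protein present, because EDTA alone cannot expose masking.
5. Confirm hits and important negatives by calorimetry without dye or SDS, since weak, slow or detergent-sensitive binders can escape detection.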